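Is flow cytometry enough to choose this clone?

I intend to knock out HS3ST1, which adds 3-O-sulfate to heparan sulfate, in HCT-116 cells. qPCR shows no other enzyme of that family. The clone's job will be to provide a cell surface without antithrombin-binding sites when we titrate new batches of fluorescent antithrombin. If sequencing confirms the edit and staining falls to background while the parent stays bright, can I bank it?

Yes. Trouble arises when people take a negative stain to mean that all 3-O-sulfate is gone, or that some ligand works without it. HCT-116 cells lacking HS3ST1 stain at background while still containing most of the 3-O-sulfated heparan sulfate measured by mass spectrometry.

Your purpose, however, is a surface that doesn't bind antithrombin, and staining measures precisely that property. Whatever the leftover material is, it cannot change that observation. Choose the clone by flow cytometry as planned, record it as lacking antithrombin-binding surface sites, and freeze your stocks.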